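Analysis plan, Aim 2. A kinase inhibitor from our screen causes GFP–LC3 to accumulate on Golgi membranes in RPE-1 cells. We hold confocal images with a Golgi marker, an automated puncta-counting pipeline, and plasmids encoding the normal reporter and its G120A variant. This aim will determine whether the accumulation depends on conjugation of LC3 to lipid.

Design. The deciding comparison will be made in ATG5-knockout cells. A negative G120A result in parental cells is insufficient because their native lipidated LC3 may be recruited ahead of the mutant. The frequency of such masking with small molecules is unknown.

We will cross two backgrounds (parental and knockout), two reporters and three conditions (vehicle, inhibitor and two-hour starvation), giving twelve groups.

Quality criteria. Knockouts must lack LC3-II after chloroquine. Starvation must induce puncta only in parental cells carrying normal GFP–LC3.

Endpoint. Induction will equal mean puncta per cell with inhibitor minus the vehicle mean for the same background and reporter. Baselines will remain separate because knockouts can contain LC3-binding p62 aggregates.

Decision rules. Golgi recruitment of both reporters in knockouts will be classed as lipidation-independent, even if parental G120A is negative. Recruitment solely of parental GFP–LC3 will support dependence if the target membranes persist in knockouts. Recruitment of only the normal reporter in knockouts will prompt a search for remaining lipidation. Without knockout data, the question will be reported as unresolved.

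Confirmation. We will blot saponin-extracted cells of both backgrounds for inhibitor-dependent retention of endogenous LC3-I, normalized to a membrane protein.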